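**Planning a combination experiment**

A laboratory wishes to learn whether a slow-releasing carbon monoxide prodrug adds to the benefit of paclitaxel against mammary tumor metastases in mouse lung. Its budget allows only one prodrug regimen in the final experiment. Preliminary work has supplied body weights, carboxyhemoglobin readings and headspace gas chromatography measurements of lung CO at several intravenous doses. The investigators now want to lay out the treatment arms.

Most people would begin by finding the dose that significantly raises lung CO and building the arms around it. However, untreated mouse organs hold roughly 8–9 pmol/mg of CO, with standard deviations of 1–2. An effective dose may add too little, too briefly, to stand out. The combination could therefore be tested at a needlessly high dose, or abandoned for no good reason. Establish the prodrug regimen from tumor response first.

Use the healthy-animal work to assess tolerability and carboxyhemoglobin. The latter follows dose only loosely and can remain under 3% an hour after an effective injection.

Next, run a pilot of two to four weeks in the mammary model, initially with about six mice per group. Pair every dose with its CO-depleted product. This comparison matters most, since it separates the action of CO from that of the remaining molecule. For compounds with a half-life around 1.5 hours, 5 mg/kg three times weekly is a reasonable start, although lower doses remain unexplored. Divided dosing may work better, but the evidence is thin, so include 15 mg/kg once weekly alongside it.

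Image each week. Using generalized estimating equations clustered by mouse, fit

log(signal) = a + b×day + c×treatment + d×day×treatment.

The coefficient d is the change in growth rate. With natural logarithms, −0.05 per day roughly halves the signal relative to control over two weeks. Specify a worthwhile effect before starting, and carry forward the lowest tolerated dose that reaches it with its 95% interval for d below zero. Corroborate the choice by histology and a marker such as nuclear SP1, which is not itself validated for dose selection.

Report lung CO descriptively until it has been shown to track response. Before interpreting an unchanged value, calculate the required group size as 16 × (SD/difference)². Finally, lay out the combination arms as the chosen regimen and its depleted control, each with and without paclitaxel.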